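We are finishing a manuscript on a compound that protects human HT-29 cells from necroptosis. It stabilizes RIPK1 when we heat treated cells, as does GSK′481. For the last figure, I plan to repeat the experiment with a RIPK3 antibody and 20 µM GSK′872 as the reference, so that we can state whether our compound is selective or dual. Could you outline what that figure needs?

Test recombinant human RIPK3 kinase domain first. GSK′872 binds and inhibits it, yet in cells you should expect a curve overlapping with vehicle, leaving your proposed figure without a positive control.

Run dye-based melts with your compound diluted threefold from 30 µM, beside vehicle and 30 µM GSK′872. Confirm with an ADP-detection assay, using 1 µM GSK′872 for complete inhibition. Claim probable selectivity over RIPK3 only if the reference responds in both and your compound in neither. Cellular evidence is limited, so pursue any reproducible shift on your blots, but conclude nothing from its absence.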